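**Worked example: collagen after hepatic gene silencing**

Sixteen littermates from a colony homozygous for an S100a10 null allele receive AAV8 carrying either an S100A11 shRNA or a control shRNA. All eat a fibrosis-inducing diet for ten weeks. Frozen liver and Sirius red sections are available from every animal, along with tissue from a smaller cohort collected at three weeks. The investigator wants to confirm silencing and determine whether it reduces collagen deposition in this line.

First consider whether anything besides the target could have been lost. Sustained S100A11 knockdown in mouse liver can partly deplete S100A10 protein while sparing its mRNA. That loss may exaggerate a fibrosis benefit, conceal tumor protection and shift steatosis in either direction. The evidence is narrow and laboratories' results are mixed, so check by western blot whenever your animals express S100A10.

These mice carry two null alleles. Neither group has any S100A10 to lose, so its depletion cannot explain a difference between them. The ordinary procedure applies.

1. Measure S100A11 mRNA by RT-qPCR. Subtract the reference gene Ct from the target Ct to obtain ΔCt, then subtract the mean control ΔCt to obtain ΔΔCt. Relative expression is 2^(−ΔΔCt). Include the usual panel of related transcripts.
2. Blot for S100A11 with a specific antibody. Divide each band by its lane's total protein, then by the control mean.
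3. Do both assays at three and ten weeks. Silencing can weaken considerably over that interval, so report each time separately.
4. Code the slides and measure the percentage of tissue stained with Sirius red. Use one threshold throughout, and exclude the capsule and large vessels.
5. Average the fields to obtain one value per mouse. Compare the groups with Welch's t test if the values are reasonably distributed, and give the difference with its 95% confidence interval.
6. As with any shRNA, confirm an important finding with a second hairpin.

No S100A10-only group or restoration experiment is needed. If the target is depleted and collagen falls, report that S100A11 knockdown reduced fibrosis in this line. State the genotype, since the effect may differ in wild-type animals.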